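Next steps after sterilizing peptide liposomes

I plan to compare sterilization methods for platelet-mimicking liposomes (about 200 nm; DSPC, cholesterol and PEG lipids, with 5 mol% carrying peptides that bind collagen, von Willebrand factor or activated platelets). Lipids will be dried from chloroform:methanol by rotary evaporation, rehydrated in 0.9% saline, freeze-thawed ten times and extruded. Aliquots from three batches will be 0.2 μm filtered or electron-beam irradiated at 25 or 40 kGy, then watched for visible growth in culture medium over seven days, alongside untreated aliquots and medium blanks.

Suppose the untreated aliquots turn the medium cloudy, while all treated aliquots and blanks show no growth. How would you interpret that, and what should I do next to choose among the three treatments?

A clear culture only counts if organisms could have grown in it, so could the liposomes be suppressing survivors? Your untreated aliquots answer that, because they contain the same particles and their contaminants grew. With clean blanks, the result means that the preparation carried viable microbes and all three treatments reduced them below detection in this seven-day test.

The choice therefore rests on which treatment best preserves the product. Compare each with untreated material from the same batch, starting with size, polydispersity and zeta potential. Measure lipid recovery too, since rigid 200 nm vesicles are close to the pore size and some may stay on the filter. Use HPLC or LC-MS to look for radiation damage to lipids and peptides, which should be greater at 40 kGy. Then, at matched lipid concentrations, test binding to collagen, von Willebrand factor and activated platelets, ideally under flow.

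Choose filtration if recovery and function hold up. If it loses too much material, use 25 kGy provided binding is preserved, since 40 kGy offered no detectable advantage.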